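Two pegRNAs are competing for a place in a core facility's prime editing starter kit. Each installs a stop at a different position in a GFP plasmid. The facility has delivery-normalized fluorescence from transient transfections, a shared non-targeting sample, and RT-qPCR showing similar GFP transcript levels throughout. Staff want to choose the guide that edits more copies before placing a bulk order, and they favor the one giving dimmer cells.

Consider how the signal arises. Untargeted copies give fluorescence N. A targeted nickase can remove a fraction b of the protein without editing or lowering mRNA, so RT-qPCR misses it. This leaves K = N(1 − b). Silencing a fraction e by editing then leaves P = N(1 − b)(1 − e). Therefore:

1 − P/N = e + b(1 − e).

Observed loss thus exceeds editing by b(1 − e). Since b need not match between guides, the ranking can reverse. Hypothetically, e = 0.10 with b = 0.20 loses 28%, whereas e = 0.20 with b = 0.05 loses only 24%.

To obtain K, transfect each pegRNA with H840A nickase lacking reverse transcriptase, alongside the original groups. Then b = 1 − K/N and e ≈ 1 − P/K.

This approximation is unvalidated and presumes multiplicative effects, nonfluorescent edited copies and identical background from nickase and editor. The facility should therefore collect DNA alongside fluorescence at about 48 hours, deep-sequence both targets, and order the guide with the larger share of exactly edited aligned reads across replicates.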